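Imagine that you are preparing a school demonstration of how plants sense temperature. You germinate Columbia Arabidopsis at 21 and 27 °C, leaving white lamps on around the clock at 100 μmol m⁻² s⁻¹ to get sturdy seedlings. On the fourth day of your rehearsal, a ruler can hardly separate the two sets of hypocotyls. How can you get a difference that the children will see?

You might reach for the thermostat, but 27 °C is warm enough. The photoreceptor CRY1 is concealing the effect. Treat brightness, schedule and day length as one decision. Under constant light, either dim to about 10, or stay at 100 and start everything cool for four days before warming half for four more. Alternatively, give eight-hour days at 150 for a week. Each should more than double the length, though you should rehearse again because setups vary. And would cry1 mutants improve the show? In those first two arrangements, they actually gain proportionally less than wild type.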